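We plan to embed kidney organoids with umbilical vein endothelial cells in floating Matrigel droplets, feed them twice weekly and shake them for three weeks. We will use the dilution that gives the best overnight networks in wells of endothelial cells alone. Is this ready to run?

The selection step is gentler and simpler than the culture, and properties that emerge only under demand can escape such a step. Related dairy bacteria, for instance, can self-digest equally little in plain buffer at 30 °C, yet differ at 37 °C. Here the wells lack both agitation and tissue, so we should suspect that they undervalue firm gel and will select droplets that fall apart.

That is what happens with cerebral organoids in Geltrex. The droplet is a temporary carrier that brings endothelial cells to the tissue as it degrades, so 80% yields networks despite failing alone, while 60% already breaks easily. Those thresholds may not transfer. First try 80% and its neighbours with kidney organoids, real transfers and shaking, counting intact droplets and checking CD31-stained sections for ingrowth.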